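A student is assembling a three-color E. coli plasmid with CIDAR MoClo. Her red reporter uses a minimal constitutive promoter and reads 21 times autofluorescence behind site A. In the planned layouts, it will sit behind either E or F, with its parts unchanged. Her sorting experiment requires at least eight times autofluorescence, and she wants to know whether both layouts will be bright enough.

**What would a quick prediction of 21 get wrong?**
It ignores the four-base upstream scar, which RNA polymerase contacts and which can shift expression tenfold or more.

**What should she allow for?**
A tenfold fall leaves 1 + (21 - 1)/10 = 3 times autofluorescence, which is insufficient. She should measure both junctions.

**What if they are too dim?**
She should keep A, or screen random 36-base spacers between scar and promoter in the worse junction, matching the original brightness and rechecking both layouts. Spacers designed to be neutral are unreliable.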